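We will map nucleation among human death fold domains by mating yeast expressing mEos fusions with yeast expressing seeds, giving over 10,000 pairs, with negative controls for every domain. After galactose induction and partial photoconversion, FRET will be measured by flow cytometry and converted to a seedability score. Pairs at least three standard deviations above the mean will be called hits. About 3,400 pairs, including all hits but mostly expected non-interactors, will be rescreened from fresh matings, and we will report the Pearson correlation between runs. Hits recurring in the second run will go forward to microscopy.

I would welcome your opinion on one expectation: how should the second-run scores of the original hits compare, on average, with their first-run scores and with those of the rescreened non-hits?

Selecting on a noisy score favours pairs whose errors happened to be positive. Fresh matings redraw those errors, so the selected group should regress towards the mean. The question is how far.

Three-standard-deviation cutoffs and Pearson correlations are most easily interpreted for a single, roughly normal population. This library is more likely a large inert majority plus a small group of true seeding pairs. Because nucleation is switch-like and self-amplifying, many true hits should lie far beyond measurement noise. Even normal noise would put only about 14 of 10,000 pairs over the cutoff, and true hits inflate the standard deviation, making it stricter. Regression should therefore mainly affect borderline calls.

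The same structure means that the gap between strong hits and non-interactors could dominate the correlation. A high value would demonstrate reproducible separation more than precise ranking among hits, so the hit confirmation rate belongs beside it. This does not affect the comparison of group means.

Barring an overall shift between runs, the original hits should average somewhat lower than their first-run scores but remain far above the rescreened non-hits, which should stay near baseline. Most strong hits should recur and some marginal ones should drop out. That modest decline is expected from selection and does not indicate a failed screen.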